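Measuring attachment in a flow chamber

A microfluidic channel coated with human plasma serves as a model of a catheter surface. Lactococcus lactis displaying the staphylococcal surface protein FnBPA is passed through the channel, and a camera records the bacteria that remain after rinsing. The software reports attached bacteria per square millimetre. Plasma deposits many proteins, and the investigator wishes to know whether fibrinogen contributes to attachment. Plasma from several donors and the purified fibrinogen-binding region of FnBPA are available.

Block the surface with a different adhesin that recognises the same ligand, and measure clumping as well as attachment. The binding region of ClfA is suitable because it occupies the same site on fibrinogen as FnBPA.

This choice matters more than any other. FnBPA promotes accumulation between bacteria, so its purified region may cover fibrinogen while catching FnBPA on passing cells. Attachment can then stay level even though the ligand is masked. Zinc encourages such interactions, but leaving it out is no guarantee against them.

1. Confirm that the strain has no other adhesin for the coating, and use an empty-vector strain to measure background.
2. Coat four channels per strain with each donor's plasma. Assign them to buffer, the ClfA region, the FnBPA region, and a related domain verified not to bind the coating.
3. Apply each protein at 6 µM for 40 minutes at room temperature, then rinse. Perfuse bacteria for one hour at 37 °C at equal flow rates, and rinse again. These starting conditions may need adjusting for flow.
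4. Count at least ten coded fields per channel, using at least three donors. Keep the images and record the fraction of bacteria in clumps.
5. For each donor, calculate relative adherence as 100 × treated mean / buffer mean.

A fall with ClfA, but not with the nonbinding protein, supports a shared ligand, although a blocker with several targets cannot single one out. Level counts with new clumps suggest bridging and leave fibrinogen a candidate. Level counts without clumps call for an activity check and a titration of the blocker.

Bridging is a hypothesis drawn from limited work on a related adhesin, and domains that do not self-associate may block normally. To test it, immobilise the FnBPA region alone and see whether it captures the displaying strain but not the empty-vector strain.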